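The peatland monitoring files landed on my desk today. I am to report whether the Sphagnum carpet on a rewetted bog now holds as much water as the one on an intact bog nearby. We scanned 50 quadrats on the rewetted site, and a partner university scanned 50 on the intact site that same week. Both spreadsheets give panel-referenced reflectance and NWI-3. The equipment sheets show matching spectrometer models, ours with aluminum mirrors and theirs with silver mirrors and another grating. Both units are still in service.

My first impulse is to subtract the site means, but each bog was seen through its own optics. Whatever difference I get will contain any disagreement between the instruments.

Wouldn't the panels remove that? I cannot count on it. Silicon detectors give little signal at 970 nm, so stray light and imperfect dark subtraction could survive referencing. It takes only a 2% distortion of the band ratio to move NWI-3 by around 0.01, and consistent quadrats would give me no warning. The evidence is sparse, and I have no ready value for moss.

The essential job is therefore a joint field day, and I will organize it this way.

1. I will confirm the mirrors, gratings and processing behind both spreadsheets.
2. We will read each quadrat with both instruments at once, from soaked hollows to dry hummocks, spanning the survey values. We will share one panel and match height, viewing field and smoothing.
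3. Using NWI-3 = (R970 − R880)/(R970 + R880), with our unit as the standard, I will graph d = ours − theirs against each pair's average.
4. If d stays level, I will add its mean to their survey values. If it changes with wetness, I will fit ours = a + b × theirs by Deming regression, because neither unit is free of error, and transform their values accordingly.
5. I will test the conversion on unused quadrats, preferably from a second visit, looking for remaining differences centered on zero.
6. I will include the conversion's uncertainty in the interval for the difference between bogs, and call them different only if that interval excludes zero.

If the partner cannot come, my report will state that the index cannot distinguish bog from instrument. I could still describe patterns within each survey, but I would need an independent measure, such as moss water content from fresh and dried weights, to compare the sites.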